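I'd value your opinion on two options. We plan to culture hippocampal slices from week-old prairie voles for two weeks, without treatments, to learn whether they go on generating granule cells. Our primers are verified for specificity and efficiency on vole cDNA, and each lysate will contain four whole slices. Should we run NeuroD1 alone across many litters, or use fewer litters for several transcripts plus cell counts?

Primer mismatch is what most people fear in an unusual species, but your verification removes that concern.

The harder problem is staking everything on a gene whose credentials come from intact animals. Being restricted to one stage depends on regulation that culture may disturb. Should expression spill into later stages, older cells can prop up the total while the supply of young ones dries up.

That is a possible, unconfirmed explanation for what happens in mouse slices, where bulk NeuroD1 can stay around baseline for two weeks although granule cell production falls about 90%. I can only suspect the same of voles, but your first option could have every litter agreeing, wrongly, that neurogenesis continues.

Take the second, and include DCX and Hes5. In untreated mouse slices they drop to about half by day 3 and eventually to 20–30%, so sample at cutting and on days 1, 3, 7 and 14. For the counts, give BrdU for 48 hours starting on day 0 or day 7, wait 14 days, and score BrdU/Prox1 cells per dentate area. Trust NeuroD1 in your cultures only if it tracks those counts.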